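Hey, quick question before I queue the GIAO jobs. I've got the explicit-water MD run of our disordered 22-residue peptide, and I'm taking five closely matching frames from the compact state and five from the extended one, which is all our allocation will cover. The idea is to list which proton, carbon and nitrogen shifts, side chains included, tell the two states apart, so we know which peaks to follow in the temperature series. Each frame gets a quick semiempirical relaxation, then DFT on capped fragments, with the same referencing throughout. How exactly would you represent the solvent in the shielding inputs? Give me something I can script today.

The goal is a shift difference between two solvent-averaged states, but the calculation delivers a difference between two means of five snapshots. Common referencing and consistent capping should cancel much of the systematic error. The solvent choice therefore turns on which errors survive subtraction.

The usual choice is a shell of explicit MD waters inside a continuum, because a continuum alone misses specific hydrogen bonds. That assumes enough frames to average the water positions. Closely matching peptide frames still have very different water arrangements, and one hydrogen bond can move an amide proton by a ppm or more and a nitrogen by several ppm. Five frames reduce that scatter only by a factor of about 2.2, while many real state differences will be tenths of a ppm for protons and around a ppm for heavier nuclei. A quick relaxation merely settles each water into a nearby minimum. Explicit waters would therefore probably create false markers and bury real ones, and consecutive frames would only disguise the poor sampling. Results differ between labs, though, on how much explicit waters obscure state differences.

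A continuum removes that noise at the cost of bias. The bias should largely cancel for carbons and carbon-bound protons, but less well where a group exchanges a water hydrogen bond for an internal one.

With this allocation, continuum water alone is very likely the better choice. Strip all waters and ions, relax with implicit water while restraining backbone and side-chain torsions, and cut identical fragments for all ten frames, retaining contacting peptide groups. Use SCRF=(CPCM,Solvent=Water) with NMR=GIAO in Gaussian, or CPCM(Water) with NMR in ORCA, keeping cavity settings fixed. Rank nuclei by their mean difference relative to the frame scatter. Mark exchangeable protons, nitrogens and carbonyl carbons whose hydrogen bonding changes as provisional, and choose the peaks to follow mainly from the remaining carbons and their attached protons.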